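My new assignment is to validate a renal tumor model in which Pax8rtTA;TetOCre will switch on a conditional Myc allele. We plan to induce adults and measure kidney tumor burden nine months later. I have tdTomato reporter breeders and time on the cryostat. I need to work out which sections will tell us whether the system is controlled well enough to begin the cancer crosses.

The standard check would compare kidneys with and without doxycycline, but that says nothing about other organs where Myc could do harm. This driver recombines in the thymic epithelium of untreated mice. In oviduct work, it does so even while the target tissue looks clean.

There, activating the RB family inhibitor T121 brings thymic overgrowth, labored breathing and death in nearly all mice within roughly two months. The leak is thought to be responsible, perhaps helped by induced recombination. That outcome is established for T121, and I can't assume it for Myc. Deleting Brca1 or Brca2 together with Pten and p53 doesn't produce it in practice, so I need to test our own allele.

First, I'll breed reporters carrying the driver, treat some, and keep the others entirely off doxycycline. Cre-negative reporter littermates will give me the background fluorescence. From every animal I'll section both kidney and thymus, co-staining for keratin so that I can recognize epithelium among the thymocytes.

If treated tubules are dark, I'll sort out the dosing or detection and start again. If only treated kidney is red, we can make the crosses, but I'll still inspect the thymi of the first Myc animals, because that allele may recombine more readily than the reporter.

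If thymic epithelium is red, as I expect, I'll know that it recombined, but not why or whether it matters. Replacing one transgene wouldn't be a dependable fix, since either could be the source. I'll set up a small Myc pilot with treated mice, untreated mice and Cre-negative littermates. That last group is essential, because the first two could have equally enlarged thymi.

I'll follow breathing through all nine months, euthanize any animal in distress, and weigh every thymus at necropsy. The main cohort goes ahead once the pilot shows that our mice can reach the endpoint.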